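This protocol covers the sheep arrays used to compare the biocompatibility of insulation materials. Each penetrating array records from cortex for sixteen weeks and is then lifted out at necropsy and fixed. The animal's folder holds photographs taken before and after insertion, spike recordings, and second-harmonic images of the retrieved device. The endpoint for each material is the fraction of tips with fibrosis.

The customary score counts collagen-positive tips after masking vessels, but this can blame the insulation for normal pia torn off at necropsy.

1. Overlay mirrored, tip-facing vessel traces on the pre-insertion photograph at the array's position, because original pia carries its vessel pattern with it.
2. Check that rotated or shifted traces match less well, since the technique is barely validated.
3. Inspect early and late recordings from matched sites. Large spikes favour displaced pia over failed insertion, whereas poor recordings cannot decide.
4. Compare materials with pia omitted, assessing scar separately because both may be present.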